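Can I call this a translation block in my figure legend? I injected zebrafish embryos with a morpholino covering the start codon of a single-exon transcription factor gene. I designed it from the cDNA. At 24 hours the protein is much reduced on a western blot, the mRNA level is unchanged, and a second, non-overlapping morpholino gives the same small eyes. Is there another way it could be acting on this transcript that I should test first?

A western blot shows protein loss without revealing whether translation or splicing failed. That matters when a morpholino spans an exon–exon junction, where even about 12 paired bases may cause intron retention, or binds within an internal exon, which may be skipped even if it holds the start codon. Those targets need an RT-PCR check.

Your gene has a single exon, so it has no intron to retain and no internal exon to skip. Less protein from an unchanged amount of mRNA supports the usual reading. Go ahead and call it a translation block.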